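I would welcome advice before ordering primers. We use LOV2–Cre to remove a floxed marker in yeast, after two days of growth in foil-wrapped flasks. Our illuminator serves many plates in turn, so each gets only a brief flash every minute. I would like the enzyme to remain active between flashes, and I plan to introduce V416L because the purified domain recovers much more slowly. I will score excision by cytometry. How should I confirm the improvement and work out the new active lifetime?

Order several slow variants, and test them in darkness before measuring any lifetimes. Expect higher background, because mutations that change recovery in either direction often damage the switch. With two days of growth, even modest leak could permanently convert many cells, and a lit sample alone would make that look like success. The evidence is thin and other labs' experience is mixed, so let your own cultures settle it.

Start by growing each variant and the parent for the full two days, in triplicate. Split them into lit and covered samples and harvest them together. Reject any variant with substantial dark excision or no light response, even if that includes V416L.

Keep the temperature constant, because a warmer plate can recombine much faster. Find the ceiling by illuminating until conversion plateaus, as plasmid loss may leave some cells unconvertible. Give the dark fraction its own column, then calculate induction as (light − dark)/(ceiling − dark).

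Next, expose the survivors to 10-second and 60-second cycles, lit for 10–50% of the time. A longer-lived variant should have its greatest advantage across long gaps. A similar difference under every schedule points toward altered enzyme strength.

Then estimate deactivation from those data. Integrate dp/dt = kon(1 − p) − koff·p over each schedule, where p is the active fraction and kon scales with intensity, reaching roughly one per second in bright light. Assuming saturated DNA sites, set the rate R to R0 times the binomial probability that at least x of four subunits are active. Fit 1 − exp(−∫R dt) to induction, allowing each construct its own koff and R0. Leaky variants do not suit this model, since it has no dark term.

Finally, try x from one to four and confirm that the parent's lifetime, 1/koff, is in the tens of seconds. Report mutant-to-parent ratios, which depend less on x. Set your flash interval from the fusion's behavior, since its slowdown may be far smaller than the purified domain's.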